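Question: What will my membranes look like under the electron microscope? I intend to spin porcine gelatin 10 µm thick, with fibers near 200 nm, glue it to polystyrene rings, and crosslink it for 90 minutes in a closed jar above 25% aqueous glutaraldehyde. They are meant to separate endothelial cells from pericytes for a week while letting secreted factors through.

Best answer: Your fixative comes with a solvent for the thing being fixed. Wherever that happens, fine detail can blur before it is locked in. The air in that jar will be very damp, so you may see swollen, merged fibers or even a film, rings notwithstanding. Poor exchange could then pass for weak signalling between your cells.

Spin about 175 µm of polyvinylpyrrolidone (PVP) fibers first, put the gelatin directly on top, and give the whole stack your 90 minutes in a fume hood. Now expect separate, unthickened gelatin fibers above and a film below. That film is collapsed PVP, which seems to take up the moisture without engulfing the gelatin. Include a bare mat to see how much it helps. Clamp the stack dry, dissolve the PVP by immersion, quench four hours in 2 M glycine, and wash twice before equilibrating in medium.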